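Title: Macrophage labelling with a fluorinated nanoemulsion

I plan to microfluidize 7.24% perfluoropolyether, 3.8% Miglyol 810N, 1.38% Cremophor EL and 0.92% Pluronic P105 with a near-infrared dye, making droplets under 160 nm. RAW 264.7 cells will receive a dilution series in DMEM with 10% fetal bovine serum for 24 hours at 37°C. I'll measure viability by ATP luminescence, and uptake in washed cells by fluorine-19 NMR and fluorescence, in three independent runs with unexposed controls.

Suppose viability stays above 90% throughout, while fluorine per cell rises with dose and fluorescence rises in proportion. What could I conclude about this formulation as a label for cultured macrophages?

You could conclude that the formulation labels RAW 264.7 macrophages in a dose-dependent way, is detectable by both fluorine-19 NMR and near-infrared fluorescence, and causes no appreciable loss of viability over 24 hours at the doses tested.

Cells have essentially no fluorine background, so the NMR signal from washed cells directly measures the perfluoropolyether they retain. Some droplets could remain on the surface, but macrophages readily engulf particles of this size, and after a day at 37°C followed by washing, that fraction should be small.

The main question for a dual label is whether the dye leaves the droplets and stains cells independently. Substantial transfer would tend to make the two signals diverge as droplet uptake changes with dose. Their proportionality supports delivery together and makes fluorescence a usable proxy for fluorine loading under these conditions. Meanwhile, ATP above 90% of controls across three runs argues against meaningful killing or growth inhibition.

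Report fluorine atoms per cell at each dose, and use the lowest dose that gives the signal you need.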